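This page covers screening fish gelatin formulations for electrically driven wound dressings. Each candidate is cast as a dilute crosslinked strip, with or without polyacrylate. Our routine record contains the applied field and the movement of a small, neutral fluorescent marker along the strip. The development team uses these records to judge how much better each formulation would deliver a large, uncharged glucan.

1. Test neutral 3, 10 and 70 kDa tracers, plus one matching the glucan, in every formulation. Large tracers can run about half as fast as small ones in gelatin, yet faster than them with polyacrylate.
2. Calculate mobility as (field-on speed − field-off speed)/field, which allows for diffusion.
3. Compare formulations at the glucan's size, because the routine marker can misjudge their difference severalfold.
4. Check each recipe's size trend yourself, since existing evidence is inconsistent and may not extend to fish gelatin.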